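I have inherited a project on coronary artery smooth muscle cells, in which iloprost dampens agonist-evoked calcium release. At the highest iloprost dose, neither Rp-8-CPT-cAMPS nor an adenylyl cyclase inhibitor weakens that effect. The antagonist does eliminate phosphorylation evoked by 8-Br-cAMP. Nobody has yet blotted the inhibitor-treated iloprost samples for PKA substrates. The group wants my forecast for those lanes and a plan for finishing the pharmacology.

My forecast is that the iloprost bands will be partly reduced. I cannot carry the calcium result over to the blot, because calcium suppression may run on one small, saturated PKA pool while the blot totals many pools. Much of that total could disappear before function suffers.

First, I will collect matched iloprost curves for cAMP, phosphorylation and calcium suppression. Function may be a hundredfold more sensitive than cAMP accumulation, but that would not tell me how much reserve the blot has.

Second, I will match iloprost and 8-Br-cAMP doses for band intensity and test each against 1 mM Rp-8-CPT-cAMPS. This is the decisive comparison. Inhibition is 1 − (increase over basal with inhibitor)/(increase over basal without inhibitor). I expect a value near one for the analog and an intermediate value for iloprost.

Third, I will try H89, which competes with ATP and could reverse that ranking. Since it hits other kinases, I also need the inhibitor peptide PKI and an inactive control. I will verify delivery by blot, because permeant PKI can fail and expressing it may be necessary.

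Fourth, I will repeat the functional curves with each inhibitor and report the maximum and ΔpIC50, taken as control minus inhibited. The fold shift is 10^ΔpIC50. The antagonist may cause a few-fold shift with the same maximum, whereas H89 and PKI may lower the maximum.

Fifth, I will inhibit cyclase at submaximal iloprost doses. If cAMP is well mixed and roughly proportional to dose, leaving a fraction f of synthesis should shift the curve by 1/f. No shift would suggest locally saturated sites. To check for resistant cyclase, I will confirm that cAMP and phosphorylation fall, and ask whether a receptor making less cAMP is more vulnerable.

These expectations rest on thin evidence from one cell type, with local cAMP only inferred, so my own curves must settle the magnitudes.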